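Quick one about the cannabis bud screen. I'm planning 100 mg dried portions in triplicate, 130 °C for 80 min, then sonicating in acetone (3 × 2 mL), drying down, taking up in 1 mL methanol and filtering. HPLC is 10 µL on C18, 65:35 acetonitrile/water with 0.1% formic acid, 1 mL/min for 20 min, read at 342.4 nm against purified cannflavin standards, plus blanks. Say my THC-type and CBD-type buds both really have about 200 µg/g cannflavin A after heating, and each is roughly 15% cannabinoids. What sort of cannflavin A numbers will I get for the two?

I get 20 µg of cannflavin A in the final millilitre, alongside about 15 mg of cannabinoids, so I first wonder whether that 750-fold excess shows up. Neutral THC and CBD barely absorb at 342 nm, even if they co-elute or emerge in the next run. Their acids have a weak absorbance tail there, but the heating should remove nearly all of them. CBDA decarboxylates more slowly, so suppose 1% survives, absorbs roughly a hundredth as strongly and co-elutes exactly. That adds only about 15 µg/g. Any heating loss of cannflavin is already included in your 200.

Could handling lose it? Three acetone extractions should recover it well, it won't evaporate on drying, and residual acetone elutes early. Methanol dissolves the resin, though precipitating wax might trap a little. A nylon filter can bind phenolics, but neat methanol limits that. Formic acid just keeps the phenols protonated, and 10 µL of methanol should barely distort the peak. None of these looks likely to cost more than several percent or favour one chemotype.

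I'd therefore expect both buds to read close to 200 µg/g, roughly 170–210 allowing for recovery, or about 20 µg/mL in the vial, with no meaningful difference between them.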